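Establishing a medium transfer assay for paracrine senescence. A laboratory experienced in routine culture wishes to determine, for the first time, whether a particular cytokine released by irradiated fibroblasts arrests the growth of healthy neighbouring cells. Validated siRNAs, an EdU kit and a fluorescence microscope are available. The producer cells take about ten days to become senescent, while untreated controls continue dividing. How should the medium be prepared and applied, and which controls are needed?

Compare medium from senescent fibroblasts with and without cytokine knockdown against medium from non-irradiated cells, normalised to cell number. Irradiate at 10–20 Gy and transfect around day 8, since earlier knockdown may fade. Seed the dividing controls a few days before collection to reach a similar density. Confirm senescence by loss of EdU incorporation and β-galactosidase staining.

On day 10 or 11, wash thoroughly and condition for 24–48 hours in medium with 0.2–0.5% serum. Count the producers, centrifuge and filter the medium, verify knockdown by ELISA, and freeze single-use aliquots at −80°C.

Mix it 1:1 with fresh medium and restore normal serum, so that starvation cannot mimic arrest. Apply to early-passage responders at about 20% confluence, renewing every two days for four to six days and keeping them subconfluent. Label with 10 µM EdU for the last four to six hours, and score several hundred nuclei per condition across three independent batches.

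Include unconditioned medium, non-targeting siRNA in both producer groups, two separate targeting siRNAs, and recombinant cytokine both alone and added back to knockdown medium at the measured concentration. If knockdown is poor, use a neutralising antibody with an isotype control. If knockdown is good but a strong arrest is unchanged, compare both senescent media at matched further dilutions before excluding the cytokine, since what remains of it, or other factors, may be saturating the response.

Finally, repeat the EdU labelling after three or four days in normal medium, because only an arrest that persists supports senescence.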